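Can treating every sample alike conceal an error?

Digests of raw grass are often heated to stop an enzyme before antibodies detect their soluble cell wall sugars. Some signals drop sharply, probably because those sugars precipitate with attached proteins. Identically heated controls give no warning.

Digests of the milk protein lactoferrin are likewise heated before antibacterial screening. Their potency can collapse, possibly because active fragments unfold or clump. Replicates still agree, since each suffers the same damage.

In both, a routine temperature step diminishes the very property being measured.

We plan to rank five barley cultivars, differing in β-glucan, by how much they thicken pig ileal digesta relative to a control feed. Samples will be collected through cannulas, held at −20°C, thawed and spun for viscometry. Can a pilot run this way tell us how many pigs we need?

This pilot also puts everything through one temperature treatment, whose damage replication cannot expose.

| Material | Shared step | Property at risk |
|---|---|---|
| Grass digest | Heating | Antibody signal |
| Lactoferrin digest | Heating | Potency |
| Digesta | Freezing | Thickening |

Freezing can conceal virtually the entire β-glucan effect, probably through aggregation, so the cultivars could tie however many pigs you use.

Here, unusually, heat helps. Split each pilot supernatant, and measure one portion unheated and one after 10 minutes sealed at 80°C and cooling. Heat the controls too, because their viscosity roughly doubles. Report both readings, and base pig numbers on the variation among log-transformed heated values.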